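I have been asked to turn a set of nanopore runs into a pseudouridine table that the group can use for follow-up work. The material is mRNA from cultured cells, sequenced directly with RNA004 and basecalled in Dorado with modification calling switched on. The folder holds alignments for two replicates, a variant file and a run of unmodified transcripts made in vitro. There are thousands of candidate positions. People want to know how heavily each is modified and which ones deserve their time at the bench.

My instinct is to trust a call more when the alignment also shows U turning into C. That instinct belongs to RNA002. The newer basecalling usually reads pseudouridine as U, so even complete modification can leave mismatch in the single digits. If I demand miscalls, I will throw away real sites. Nor should I add C reads to the modified tally, because I could be counting alleles or misplaced reads.

What I need is a measure of how often Dorado calls modification when none is present. The unmodified run gives me that, provided I use an identical model and thresholds. Without it, my whole table would be provisional.

I will first drop variant positions and anything with fewer than 20 valid reads, meaning reads that match the reference and have a modified or canonical classification. Next I will extract each site's centred 9-mer, which is the span of the pore model, and look up its false-positive rate in the control. My score will be modified reads over valid reads, minus that rate. I will keep scores of 20% or more and sort on them.

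Some rows need an uncertainty flag for marginal depth, low-complexity sequence or another possible modification within five bases. Positions rich in C but quiet in Dorado go on a separate list for testing.

To see whether my cutoffs are strict enough, I will compute the binomial chance of passing on background alone and multiply by the positions screened. That will not capture systematic errors, and those can also recur in both replicates. I will therefore write "high confidence" only where something independent agrees, such as a chemical map of these cells. Absence from a map will not disprove a call.

Other groups have had mixed results, and accuracy at partial occupancy is unestablished. I should check our priority sites with paired modified and unmodified oligonucleotides, and recalibrate whenever the model changes.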